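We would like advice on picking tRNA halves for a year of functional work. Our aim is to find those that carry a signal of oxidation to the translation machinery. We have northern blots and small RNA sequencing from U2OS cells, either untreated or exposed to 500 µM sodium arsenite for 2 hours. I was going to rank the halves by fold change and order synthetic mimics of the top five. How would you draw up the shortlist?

Hold the order until you know which halves depend on oxidation. Your current ranking cannot tell you, because arsenite-induced cleavage in U2OS cells persists with the antioxidant N-acetylcysteine (NAC). That does not exclude every redox mechanism, but it is a weak basis for a year's work. Build the list from menadione-treated cells, where NAC abolishes the response.

You may also be missing candidates. Yield reflects both the escape of RNases from RNH1 and oxidative inhibition of the RTCB ligase, which probably mends nicked tRNAs. Arsenite causes only the escape, so readily repaired tRNAs could rank low. Hydrogen peroxide only inhibits the ligase and yields few halves. Menadione supplies both events.

1. Set up replicate cultures with vehicle, 5 mM NAC, 100 µM menadione, and menadione plus NAC. Collect RNA after 2 hours.
2. Before paying for libraries, blot for the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met. Look for strong induction that disappears with NAC. Findings vary between laboratories, so verify this in your cells, and include arsenite with and without NAC.
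3. Probe the same RNA for precursor tRNA-Tyr fragments as evidence that RTCB has stopped joining exons.
4. Confirm that a non-thiol antioxidant also suppresses the halves. NAC can react with menadione and might simply be removing the drug.
5. Sequence the four main conditions, adding spike-ins in proportion to total RNA so that normalization does not hide a general rise in halves.
6. Keep the halves that rise reproducibly with menadione and return toward baseline with NAC. Rank those by abundance and induction.
7. Validate the leading five by northern blot, since tRNA modifications and RNA end chemistry bias libraries, and then order the mimics.

Keep your arsenite data as a comparison. Avoid calling any candidate an angiogenin product without a knockout or knockdown, because related RNases make halves too.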